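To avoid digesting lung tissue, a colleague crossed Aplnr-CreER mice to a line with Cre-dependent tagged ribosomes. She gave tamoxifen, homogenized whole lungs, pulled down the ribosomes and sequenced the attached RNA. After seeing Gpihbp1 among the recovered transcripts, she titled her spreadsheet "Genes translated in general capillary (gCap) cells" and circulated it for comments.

Change the title to say "gCap-enriched." Like a CD31⁺ GFP⁺ sort, the pull-down inherits everything the driver labels. That is predominantly gCap cells, with some 4% in arteries and veins, large vessels among them. This imaging estimate may omit the smallest vessels and establishes the purity of neither preparation. Gpihbp1 is also made by labeled venules. Where a claim requires a capillary origin, confirm it in sections or in reporter cells further gated as CD157⁻ Kit-high. First validate those gates by checking that they deplete venous Slc6a2 and arterial Gja5.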